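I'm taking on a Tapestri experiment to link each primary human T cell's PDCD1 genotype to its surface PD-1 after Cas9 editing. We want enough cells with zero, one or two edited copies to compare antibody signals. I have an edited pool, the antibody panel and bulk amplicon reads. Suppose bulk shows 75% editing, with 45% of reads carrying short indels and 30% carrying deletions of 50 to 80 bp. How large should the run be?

A quick calculation from 75% could promise far more edited cells than I'll get calls for, and the resulting protein plot could put cells in the wrong genotype groups. In primary human T cells, one PDCD1 site that produces many long deletions gives substantially lower editing on Tapestri than in bulk. The difference reaches about 25 percentage points, with deletions over roughly 40 bp thinner on the single-cell side. Missed alleles can distort whether a cell appears to have one or both copies edited, which is exactly how I mean to group them.

That behavior belongs to a particular guide and amplicon, so I need to find out about ours. First I'll send portions of the same edited pool through bulk sequencing and a Tapestri pilot, replicating both. Next I'll build indel-length histograms for PDCD1, with every allele in the denominator, edited or not. Then I'll compare them bin by bin. A single-cell deficit limited to long deletions and larger than replicate scatter means we're affected.

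In that case the pilot's single-cell calls set the size. For each genotype group I'll divide the number of cells I want by the fraction called in that group, and take the largest answer. If the histograms match, the bulk rate is reasonable for planning edited alleles.

Extra cells would fill the groups without correcting their labels. Because this analysis needs long deletions counted, an affected result means I should try a different amplicon design and rerun both assays to learn whether it improves agreement. I won't conclude from a low single-cell rate alone that the editing was poor.

The cost estimate is due before any of this. The short-indel share of all bulk reads gives me an uncalibrated starting point, possibly too cautious because it assumes no long deletion gets called. I'll cost the experiment at 45% edited alleles and hold the full antibody run until the comparison is done.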